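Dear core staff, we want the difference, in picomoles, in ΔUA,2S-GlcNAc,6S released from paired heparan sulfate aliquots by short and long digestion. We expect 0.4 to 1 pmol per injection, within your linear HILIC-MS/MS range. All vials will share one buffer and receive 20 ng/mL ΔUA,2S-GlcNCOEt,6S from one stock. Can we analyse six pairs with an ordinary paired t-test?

Your internal standard closely resembles your target, and a fixed addition of that sort can lend the target a signal that dominates at low amounts. This one, possibly through an impurity, can leave your disaccharide needing about tenfold more material than the others, and can inflate its percentage of the total.

To mislead you, however, that contribution has to survive your calculation. Both members of each pair get the same dose from the same stock, and the response is linear. Any offset is therefore equal in both and disappears on subtraction, while its scatter is already included in the test's error term.

Go ahead with the paired test, and report the mean difference in picomoles with its confidence interval.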